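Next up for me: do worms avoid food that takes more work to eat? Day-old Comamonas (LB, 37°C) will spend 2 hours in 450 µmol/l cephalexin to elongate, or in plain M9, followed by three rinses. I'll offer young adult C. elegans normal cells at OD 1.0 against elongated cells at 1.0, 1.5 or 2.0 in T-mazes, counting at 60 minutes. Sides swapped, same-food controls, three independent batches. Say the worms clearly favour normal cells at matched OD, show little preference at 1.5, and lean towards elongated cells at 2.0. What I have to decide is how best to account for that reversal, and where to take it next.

The preference moves steadily as I add elongated cells, which suggests that more food compensates for some disadvantage. I need to consider whether that disadvantage could be nutritional. Cephalexin blocks division while cells continue making much the same cytoplasm, so some compositional drift is possible. But to explain indifference at OD 1.5 by itself, the filaments would need to supply about a third less nourishment per OD unit. That is a large change for two hours of treatment in cells from the same culture, and I think it unlikely.

I also wonder about OD itself, since filaments scatter light differently. There will be fewer cells per OD unit, but each is larger, and OD tracks biomass reasonably well. A modest calibration error would move my estimate of the balance point, while erasing the cost would again require a shortfall of about a third.

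My best account is therefore a trade-off resembling effort discounting: worms devalue food that is harder to eat, and extra density offsets and then outweighs that cost. Indifference near 1.5 means elongated food is worth roughly two-thirds as much per OD unit. This need not involve any representation of effort, since slower intake could supply the signal.

Next I would measure pumping and biomass ingested on each food, checking dry mass and protein per OD alongside. I would then vary filament length and find the indifference point for each preparation. If handling cost drives the choice, longer filaments should need progressively higher densities to draw half the worms.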